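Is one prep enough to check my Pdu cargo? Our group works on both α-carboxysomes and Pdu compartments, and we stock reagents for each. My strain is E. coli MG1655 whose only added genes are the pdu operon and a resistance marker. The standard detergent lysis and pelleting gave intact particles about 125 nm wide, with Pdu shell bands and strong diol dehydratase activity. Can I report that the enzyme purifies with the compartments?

Yes, you can. A second procedure is needed when cells make α-carboxysomes alongside Pdu compartments, since purifying for one type can leave the other undetected even at the same diameter. Your strain has no carboxysome genes, so there are no Rubisco-filled particles to lose, and a carboxysome preparation would add nothing.

Stay with the standard Pdu protocol for your replicates. Report dehydratase activity per milligram of protein in the lysate and final sample, and show the shell bands and micrographs beside it. Those data support your statement.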